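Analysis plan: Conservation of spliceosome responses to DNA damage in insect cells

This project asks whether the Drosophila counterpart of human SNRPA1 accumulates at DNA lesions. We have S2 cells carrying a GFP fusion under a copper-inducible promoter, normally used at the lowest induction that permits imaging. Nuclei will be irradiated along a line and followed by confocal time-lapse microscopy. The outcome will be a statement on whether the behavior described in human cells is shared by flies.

Judge conservation from low expression, higher expression and inhibitor-treated cells together, and never from the untreated low-expression trace alone. A factor that is mostly committed to splicing has few molecules to send to a lesion. The human protein itself shows little recruitment at low levels, so a flat fly trace could be mistaken for a species difference.

Conditions. The main comparison will be minimal induction against induction giving two to four times the nuclear fluorescence, measured in each cell before irradiation. Minimally induced cultures will also receive vehicle, 50 μM DRB or 100 nM spliceostatin A for about one hour. These doses come from human cells, so we will confirm inhibition of transcription and splicing, respectively. Day-long exposure is excluded because it can deplete repair proteins. GFP-only controls will receive matching copper and laser doses.

Measurement. Acquisition will begin immediately after damage. The endpoint is R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)], with background removed from each term. Variation in undamaged regions will set thresholds above one for recruitment and below one for exclusion. Peak responses will be plotted against starting brightness.

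Decision rules. Recruitment that emerges with stronger induction and with each inhibitor will be classed as a conserved capacity, plausibly limited by availability. Photobleaching of undamaged nuclei will test this, as released protein should recover sooner. Increased mobility with reduced recruitment at comparable damage will favor transcription-dependent binding sites. We will report no detectable recruitment only if no condition produces it. Exclusion will be reported separately, and any additional subunit will receive its own analysis, since inhibition can strengthen either response.

Limits. The free-pool interpretation derives from one recruited human protein in one cell type and is a working hypothesis in flies. Recruitment seen only with drugs or added expression will not be presented as normal behavior of the endogenous protein.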